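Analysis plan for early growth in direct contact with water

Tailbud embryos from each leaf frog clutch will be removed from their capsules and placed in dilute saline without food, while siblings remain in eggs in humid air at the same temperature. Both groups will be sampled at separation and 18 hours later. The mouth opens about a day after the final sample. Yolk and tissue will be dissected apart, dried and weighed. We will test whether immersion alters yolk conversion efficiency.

Comparisons of this kind can mislead when immersed larvae are able to swallow microbes or debris, gaining mass from a source unavailable to siblings in eggs. Here, the mouth stays closed throughout the experiment, so feeding cannot contribute and no screening for ingestion is needed.

We will calculate efficiency in the usual way, dividing the increase in dry tissue mass by the decrease in dry yolk mass for each clutch and treatment. Treatments will be compared as pairs within clutches, and the mean difference will be reported with its confidence interval as an effect on yolk conversion.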